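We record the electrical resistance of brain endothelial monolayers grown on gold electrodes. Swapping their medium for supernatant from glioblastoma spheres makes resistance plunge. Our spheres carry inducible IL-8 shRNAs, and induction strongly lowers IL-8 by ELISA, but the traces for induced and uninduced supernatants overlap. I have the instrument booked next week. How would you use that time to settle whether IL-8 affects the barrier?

Spend the first run finding out how far the supernatant can be diluted. Your traces may overlap because residual IL-8 and factors such as VEGF still provoke a maximal response, which more replicates would not fix.

Record uninduced supernatant at full strength, 1:5, 1:20, 1:50 and 1:100, extending the series until the resistance drop shrinks. Pick a dilution giving a clear drop slightly short of maximal. A sensible first guess is 1:20, or 50 µL plus 950 µL serum-free medium, but that comes from one cell pairing, so trust your own curve.

Lock that dilution for both supernatants, then run independent batches, with inducer matched across wells. Warm the mixtures, exchange the medium fully and record immediately, since junctional changes can fade within 30 minutes. Include a plain medium exchange as your baseline.

Confirm any difference by restoring IL-8 to the diluted control level, and compare with antibody neutralisation and CXCR2 blockade. Show the full-strength traces alongside the new ones, and claim a contribution only at the dose tested.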